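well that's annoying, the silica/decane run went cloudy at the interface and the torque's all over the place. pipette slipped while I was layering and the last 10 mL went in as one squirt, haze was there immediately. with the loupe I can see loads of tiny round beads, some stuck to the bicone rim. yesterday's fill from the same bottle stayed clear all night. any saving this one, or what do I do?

I'd dump it and refill. The squirt almost certainly made droplets that the silica has now stabilised, so they're unlikely to clear with waiting, and the ones on the rim would explain the erratic torque. Yesterday's clear run suggests the bottle is fine.

If sample is scarce, you could aspirate the hazy layer, clean the bicone and find the interface height again. Treat that as a rough trial only, because you'll have changed the particle loading and film history.

Otherwise, empty the cell before anything dries on. Wipe the cup and bicone with ethanol, wash with detergent, then rinse well with ethanol and pure water. Give the rim a gentle swab, since rinsing alone can leave silica behind.

Refill the aqueous phase, remove any bubbles and position the bicone. Run the decane down the wall at about 1 to 2 mL a minute until the surface is covered, then speed up a little. A glass syringe with PTFE tubing held against the wall is much harder to slip with, especially on a pump. Check with the loupe before starting, and count the film's age from the same point as yesterday.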